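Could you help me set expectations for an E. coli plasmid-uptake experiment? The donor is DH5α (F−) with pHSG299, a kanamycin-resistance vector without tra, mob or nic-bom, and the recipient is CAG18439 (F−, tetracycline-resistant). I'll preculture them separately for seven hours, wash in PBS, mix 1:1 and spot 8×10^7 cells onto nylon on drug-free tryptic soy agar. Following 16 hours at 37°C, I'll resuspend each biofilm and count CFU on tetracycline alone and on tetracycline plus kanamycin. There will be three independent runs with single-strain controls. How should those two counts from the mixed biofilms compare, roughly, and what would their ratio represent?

Tetracycline selects for the recipient's chromosomal marker, so that plate counts all viable recipients. Adding kanamycin restricts growth to those that have also acquired pHSG299. In a colony biofilm, some donors lyse and release plasmid beside the recipients, but E. coli takes up DNA very inefficiently without artificial treatment.

Such close contact might suggest conjugation. However, that requires transfer machinery and an origin of transfer on the DNA being moved. Both strains are F−, and the vector lacks tra, mob and nic-bom, so neither requirement is met, however tightly the cells are packed.

You will spot about 4×10^7 recipients, and after 16 hours I would expect roughly 10^8 to a few times 10^9 tetracycline-resistant CFU per biofilm. The double-resistant count should be many orders of magnitude lower. As a rough planning range, allow for 10^-9 to 10^-6 per recipient, meaning anything from no colonies to around a thousand per biofilm. The frequency depends strongly on strain and conditions, and severalfold differences among runs would be unsurprising.

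For a 1 mL suspension, plate 100 µL of the 10^-5 to 10^-7 dilutions on tetracycline, and spread essentially all the remainder over several double-selection plates. The single-strain controls should give no colonies with both drugs. If a mixed sample also gives none, report it as below the detection limit set by the number of recipients plated.

After correcting for dilution and volume, the ratio is the fraction of recipients carrying the plasmid at harvest. It includes descendants of cells that acquired it early, so it is an endpoint frequency and does not count independent uptake events. You can report it as the frequency of non-conjugative plasmid transfer per recipient, most plausibly by transformation with donor-released DNA.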